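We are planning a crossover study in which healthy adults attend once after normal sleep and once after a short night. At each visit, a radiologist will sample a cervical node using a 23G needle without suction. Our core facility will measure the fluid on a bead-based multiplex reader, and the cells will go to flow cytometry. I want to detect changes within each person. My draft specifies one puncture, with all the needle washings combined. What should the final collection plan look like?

The most useful change is to puncture the node twice at each visit and measure the first washing from the second needle. An opening pass tends to recover less protein and give more variable profiles, which could obscure a sleep effect. Combining washings further dilutes a sample that began as a few microliters, whichever reader you use.

Use a fresh needle for each pass, and wash each four times with 1 mL of ice-cold PBS into separate tubes. Centrifuge at 400 g for five minutes. Store the supernatants individually at −80°C and combine only the cells.

Your chosen tube may look bloody, so note its color and measure what blood could contribute. Fill an identical needle from a finger prick, wash it with 1 mL of PBS, and handle it the same way. With one detection threshold rule, identify proteins present only in the aspirate. These suggest enrichment, although they do not prove local secretion.

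The size of the second-pass benefit is uncertain. Before starting, compare both first washings on your reader for aspirate-only proteins, overall abundance, and correlation between donors.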